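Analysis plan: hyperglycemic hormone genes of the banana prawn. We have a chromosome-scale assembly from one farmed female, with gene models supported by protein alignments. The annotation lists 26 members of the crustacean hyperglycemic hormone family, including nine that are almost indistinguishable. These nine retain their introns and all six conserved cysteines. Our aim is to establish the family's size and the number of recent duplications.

The customary approach accepts every intact model as a prawn paralog, but one hormone-like gene in a repeatedly integrated DNA virus would pass that test nine times.

We will therefore extend a consensus from the nine loci to the ends of their shared sequence and examine it for viral genes by profile search. Element copy number will be calculated as nonoverlapping matched bases divided by consensus length, then checked against half the element-host junction count. A value near nine would suggest one gene per element. Models confirmed within a viral element will be listed separately and omitted from host duplication counts.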